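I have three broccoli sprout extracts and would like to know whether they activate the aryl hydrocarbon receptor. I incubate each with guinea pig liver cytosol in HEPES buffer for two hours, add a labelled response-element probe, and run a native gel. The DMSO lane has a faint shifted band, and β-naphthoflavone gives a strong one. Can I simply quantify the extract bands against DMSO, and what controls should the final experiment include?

Yes, DMSO is the right reference. I would question it if you were dosing cells in fresh DMEM, which can activate AhR strongly enough to mask a sample, with FBS making the baseline erratic. That calls for exposure in PBS or pure adult human serum. Your receptor comes from liver cytosol and is incubated in HEPES, so it never meets culture medium. Keep your buffer.

For the final experiment, prepare a dilution series of each extract, holding protein, probe and DMSO constant. Put vehicle and β-naphthoflavone on every gel. Establish the band's specificity with excess unlabelled probe, which should compete it away, and a mutated competitor, which should not.

Image below saturation and subtract local background from each band. Divide each extract's intensity by the vehicle intensity on the same gel. If the vehicle band is too faint to measure reliably, report 100 × (extract − vehicle) / (positive control − vehicle).

Repeat with three independent incubations. A dose-dependent increase shows that an extract promotes AhR binding to DNA in vitro.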